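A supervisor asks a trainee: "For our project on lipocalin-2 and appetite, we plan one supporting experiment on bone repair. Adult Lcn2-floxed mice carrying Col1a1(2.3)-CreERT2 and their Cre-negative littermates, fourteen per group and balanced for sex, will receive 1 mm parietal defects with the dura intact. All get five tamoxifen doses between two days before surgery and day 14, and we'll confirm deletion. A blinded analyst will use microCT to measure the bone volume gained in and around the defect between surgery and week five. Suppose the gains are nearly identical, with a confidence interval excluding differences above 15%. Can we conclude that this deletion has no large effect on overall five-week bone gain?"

We need to see whether anything could make the groups look alike despite a large effect of the deletion. Tamoxifen is the first candidate, since it alters bone turnover. Both groups receive the same doses, though, so its direct effect is shared, and the result describes tamoxifen-treated mice, as is usual with this system. Only one group carries CreERT2, but to hide a large effect, the transgene would need an opposite effect of nearly the same size. We have no reason to expect that coincidence.

Could the repairing cells escape deletion? A pulse given well before injury would miss osteoblasts recruited later from progenitors. Our dosing runs through day 14, covering the main early recruitment, and we will confirm deletion. Some late osteoblasts may escape, and neutrophils and liver can still supply lipocalin-2. That would undermine a claim that the protein is dispensable for repair, but our claim concerns only this deletion. Likewise, any change in appetite or weight is part of the deletion's total effect.

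Now we come to the defect. A 1 mm hole over intact dura can heal substantially, so a slower group might catch up by week five. We could therefore miss an early delay, but the five-week gain would still really be similar. We also count bone around the hole, so the measurement is not capped by closure and includes extra bone laid down on the neighboring surfaces. Measuring gain from surgery accounts for starting volume, and blinding guards against biased segmentation.

Fourteen per group might have been too few, but the supposed interval already tells us that the precision was sufficient to exclude differences above 15%.

So yes, with deletion confirmed, we can conclude that it has no large effect on overall five-week bone gain in this model. The risk of a concealed large effect is low, and we should run the experiment as planned.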